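The method I've been reading is meant to make hydrogen with light, using a charged dye that works only when aggregated. Molar ascorbate supplies electrons and, being salty, ought to encourage aggregation. Instead it can dissolve the dye, probably by ousting the counterions that bind it together.

My note on this is that a helper in huge excess has chemistry of its own, which may undo the assembly I want.

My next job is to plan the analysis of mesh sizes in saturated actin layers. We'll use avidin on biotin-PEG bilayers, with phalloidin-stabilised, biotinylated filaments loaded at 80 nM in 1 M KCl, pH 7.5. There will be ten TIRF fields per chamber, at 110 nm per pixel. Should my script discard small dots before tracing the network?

KCl is my helper in excess, and the tethered layer is my assembly. The mechanism needn't match: here salt probably screens the attraction between positive avidin and negative actin. Little binds at 1 M, and dots may be whole filaments held at one point. I'd erase that clue and report huge meshes as saturated.

The dye is rescued by adding another salt, but avidin needs less, despite its affinity for biotin. I'll load at 50 mM KCl, repeating ten-minute additions to a plateau, and rinse at 50 mM. A biotin-blocked chamber will test specificity, with neutravidin as my fallback. Before filtering any dots, I'll look in widefield for filaments waving above them.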